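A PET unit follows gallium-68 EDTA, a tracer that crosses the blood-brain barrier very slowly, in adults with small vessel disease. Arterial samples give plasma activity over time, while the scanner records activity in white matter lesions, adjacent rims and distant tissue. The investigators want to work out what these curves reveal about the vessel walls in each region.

With negligible backflow, tissue activity is circulating plus escaped tracer:

Ct = vp·Cp + PS·∫Cp dt.

Dividing by plasma activity, Cp, yields the Patlak line, whose intercept is plasma volume (vp) and whose slope is permeability times surface (PS). Slopes alone therefore confound the two. Report vp and within-person regional contrasts with and without vp as a covariate.

For cylinders of radius r, however, S ∝ vp/r, so slope ∝ P·vp/r. Fewer, wider lesion vessels can consequently be leakier yet show no adjusted difference. Check lesion and rim vp locally, since their direction varies between laboratories.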